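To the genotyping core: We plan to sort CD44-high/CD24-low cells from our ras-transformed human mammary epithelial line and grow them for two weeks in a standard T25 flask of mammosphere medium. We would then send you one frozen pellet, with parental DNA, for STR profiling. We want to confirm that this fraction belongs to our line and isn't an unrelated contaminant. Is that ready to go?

Thanks for the details. Whenever cells are grown between sorting and measurement, we ask whether the measured property could shift, because a medium that enriches a state may not hold it. Attached in yours, stem-like cells can produce epithelial CD44-low/CD24-high descendants within a fortnight, and sorted non-stem cells can die. Supplemented medium with 10% serum can preserve both for about a month. This is unexplained and varies between labs, so you would need to check it for any comparison of phenotypes.

Your question, however, is about ancestry. Descendants inherit the same STR alleles whichever surface markers they display, and you aren't culturing the non-stem fraction. Even a thoroughly mixed flask will give the same answer. Please grow the cells as proposed and send the pellet.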